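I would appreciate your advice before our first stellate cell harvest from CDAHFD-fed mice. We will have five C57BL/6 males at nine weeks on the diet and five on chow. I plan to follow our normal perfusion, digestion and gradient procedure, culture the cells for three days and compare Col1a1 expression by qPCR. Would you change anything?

Yes, I would add antibiotics. Without them, bacterial contamination is a consistent feature of CDAHFD preparations, even when sterile practice keeps chow cells clean. This is known from one facility, so its reach is uncertain.

Keep your sterile precautions and leave the EGTA step alone. Supplement every subsequent buffer with penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL). Look for surviving bacteria when you plate and each morning afterward. Effects on the cells are not established, so give all ten preparations the same treatment.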